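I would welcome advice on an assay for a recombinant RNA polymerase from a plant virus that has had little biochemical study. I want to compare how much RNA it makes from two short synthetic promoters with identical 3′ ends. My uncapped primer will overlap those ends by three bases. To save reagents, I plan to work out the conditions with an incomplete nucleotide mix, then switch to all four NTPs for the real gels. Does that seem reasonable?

A labelled band forms when a primer seats in the active site and is extended, and seating may depend on which nucleotides are present. Tilapia lake virus polymerase extends an uncapped three-match primer weakly in a partial mix but undetectably in the full one, plausibly because CTP competes with it. Its two-match primer works in both, so a pilot in a partial mix can approve the wrong primer.

Make both overlaps. Choose a mix that lets each extend and incorporate label but omits the nucleotide pairing at the active site's +1 position. On one gel, run both primers in that mix, with increasing additions of the omitted nucleotide, and with all four NTPs. Do this for each promoter. Sum the extended products, since short bands can disappear by growing.

Is shortening the overlap certain to work? No. It works for the tilapia virus enzyme, on unquantified gel evidence from one primer pair, and yours may behave differently or have no such problem.

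Keep your primer if both overlaps go on giving product, and switch to two matches if only yours fails.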